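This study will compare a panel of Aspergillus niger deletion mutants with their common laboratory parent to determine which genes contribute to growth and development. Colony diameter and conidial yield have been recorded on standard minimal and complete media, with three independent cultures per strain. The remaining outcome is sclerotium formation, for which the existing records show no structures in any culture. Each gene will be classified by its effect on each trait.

Reporting "no effect" or "not assessable" from these records would mistake uninduced cultures for an incapable parent. Sclerotia will instead be scored on dedicated malt extract agar containing 1% (v/v) Triton X-100, which elicits them in abundance. Minimal and complete bases are excluded because they do not permit induction. Plates will receive approximately 25–100 conidia and be read after six days at 30°C, with negatives revisited on day 14. The endpoint is sclerotia per well-separated colony, compared with the same-batch parent within each of three runs. Zeros will count as defects only where the parent responded and the mutant grew adequately.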